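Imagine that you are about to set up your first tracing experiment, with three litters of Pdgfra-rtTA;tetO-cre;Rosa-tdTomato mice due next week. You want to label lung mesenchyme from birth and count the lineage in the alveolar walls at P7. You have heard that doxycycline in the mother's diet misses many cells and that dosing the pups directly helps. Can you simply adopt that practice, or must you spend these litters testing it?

Inject every pup on the day it is born, once, into the peritoneum, with 100 mg of doxycycline per kilogram of body weight. That same day, move the mother from ordinary food to chow with 625 mg per kilogram, and leave her on it until P7. You need no preliminary comparison, because this strain, tissue and week are exactly where bench experience shows that chow alone labels far fewer cells. Skipping the injection could make your lineage look too small. So inject all three litters and use them for the real experiment.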